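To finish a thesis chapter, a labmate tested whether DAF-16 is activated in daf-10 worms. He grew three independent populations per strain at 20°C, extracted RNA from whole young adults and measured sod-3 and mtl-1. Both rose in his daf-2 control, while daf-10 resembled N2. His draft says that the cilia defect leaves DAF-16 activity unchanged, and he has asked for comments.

Most people would reach for these two reporters first, because they work well in daf-2 mutants. In young daf-10 adults, however, they are expected to stay flat, although longevity and pathogen resistance largely require daf-16. Only a small part of the daf-2 signature appears, and roughly four-fifths of that part consists of repressed genes, for unknown reasons. His conclusion should wait for the following work.

First, and most importantly, he should assay dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5, expecting around a quarter to a half of wild-type levels. He can add sodh-1 as a less certain induced marker and retain the original pair for comparison with daf-2.

Second, he should normalize to several reference genes, subtract mutant ΔCt from N2 ΔCt to get log2 fold change, and average the induced and repressed classes separately. A concerted decline in the latter is consistent with activation.

Third, he should establish the cause. Many of these genes respond to pathogens, and several need DAF-12 for repression, but excluding them would remove much of the signal. Using identical bacterial conditions, he should compare daf-10 with N2, daf-16; daf-10 with the daf-16 null, and daf-10; daf-12 with the daf-12 null. A DAF-16-dependent change must diminish without daf-16 and show a significant interaction in a two-way ANOVA on ΔCt.

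Fourth, if the panel is flat, he should profile genome-wide. He should test raised and lowered genes separately against several DAF-16 lists, plus DAF-12 and pathogen-response lists, using hypergeometric tests. Expected overlap is nK/N for n changed genes, K targets and N measured genes. New markers need qRT-PCR confirmation.

Finally, he should test each null's effect on the phenotype. DAF-12, for example, is needed for daf-10 dauer formation but not longevity.

The chapter should acknowledge that these expectations rest mainly on one allele at one age, and that whole-worm RNA can hide tissue-restricted induction.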